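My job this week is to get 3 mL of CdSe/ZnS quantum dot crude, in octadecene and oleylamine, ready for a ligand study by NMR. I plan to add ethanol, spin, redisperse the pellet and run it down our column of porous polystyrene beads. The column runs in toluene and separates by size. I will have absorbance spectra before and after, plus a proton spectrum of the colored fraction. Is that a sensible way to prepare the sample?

The essential step is to precipitate with ethanol, pour off the oily supernatant and redisperse the pellet completely in toluene. That removes most of the octadecene and gives the column the clear dispersion it needs.

Seeing ethanol and beads in one plan makes me stop for a moment. When the aim is to hold dots on silanized glass while impurities wash past, precipitating them is no assurance that they will stick. Ethanol agglomerates don't visibly cling to flat slides, and their retention in a packed bed is unsettled. For that job I would load with methanol, which leaves the oil as its own phase, and confirm capture on a small column.

But my column separates by size in toluene. The dots are supposed to travel through dispersed, ahead of the small molecules, without sticking anywhere. The ethanol only has to give me a pellet, which it does.

I will collect the colored band and calculate recovery from first-exciton absorbance times dilution factor times volume, product over feed. I am going ahead with the ethanol precipitation as planned.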